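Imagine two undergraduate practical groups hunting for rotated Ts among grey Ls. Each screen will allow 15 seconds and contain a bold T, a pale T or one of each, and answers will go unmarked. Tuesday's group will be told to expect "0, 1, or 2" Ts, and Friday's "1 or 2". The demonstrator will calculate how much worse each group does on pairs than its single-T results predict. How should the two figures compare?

Expect Friday's figure to be larger, possibly about threefold. To see why, start with how it is built.

If lone bold and pale Ts are found with probabilities p and q, independent detection predicts a pair rate of pq. With an observed pair rate r, the subsequent search miss score is

M = pq − r.

Now consider a student who has found nothing yet. One promised a target tends to keep looking, usually missing a lone pale T only when time expires. That persistence accounts for at least some of such students' higher lone-target accuracy. Their pair accuracy, however, is about the same as that of students told zero is possible. The instruction itself is the likely source of the difference, which random assignment would settle.

Subtracting Tuesday's values from Friday's gives

ΔM = Δ(pq) − Δr ≈ Δ(pq), since Δr ≈ 0.

The gain in baseline passes almost directly into the score, making Friday look worse at pairs that it finds equally often.

The demonstrator should give both days the same instruction, record it, and show p, q and r beside M.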